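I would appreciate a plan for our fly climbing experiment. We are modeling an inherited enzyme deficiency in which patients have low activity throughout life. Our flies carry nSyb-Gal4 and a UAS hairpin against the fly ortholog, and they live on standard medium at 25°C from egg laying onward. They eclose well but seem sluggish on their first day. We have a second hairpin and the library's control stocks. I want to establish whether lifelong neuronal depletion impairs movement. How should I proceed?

Set up a well-matched control cross beside your knockdown crosses, at the 25°C you already use. Genetic background strongly affects climbing, so cross the same driver to a control hairpin with the same background and, if possible, insertion site.

Sluggishness on the first day would be a warning if you were claiming adult-onset knockdown. In experiments that use trimethoprim and Gal80-DD to hold nSyb-Gal4 off, repression at 25°C is partial, and developmental injury can resemble rapid adult degeneration. The remedy there is 1 mM trimethoprim at 18°C until eclosion, followed by plain food at 25°C. You are modeling a lifelong deficiency with a driver that is meant to be active throughout. Early effects belong in your answer, and suppressing them would remove part of what you want to measure.

Carry on with the standard assay.

1. Raise both knockdown crosses and the control on one batch of medium at similar densities. Include each hairpin without the driver.
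2. Collect males as they emerge, making at least five vials of 10–15 per genotype. Avoid carbon dioxide shortly before testing.
3. On day 1, let each group settle in an empty tube, tap the flies down, and record the fraction passing a fixed mark within a fixed time. Average three attempts separated by rests.
4. Repeat every week at the same time of day, with genotypes coded. Supply fresh food regularly and log deaths.
5. Compare genotypes across ages, treating each vial as one repeatedly measured replicate.
6. Verify depletion in dissected brains, and check that both hairpins produce a similar phenotype.

If both knockdowns climb worse than their controls, including on day 1, you can conclude that lifelong neuronal depletion impairs movement. Use that wording in your report, since it answers exactly the question you set.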